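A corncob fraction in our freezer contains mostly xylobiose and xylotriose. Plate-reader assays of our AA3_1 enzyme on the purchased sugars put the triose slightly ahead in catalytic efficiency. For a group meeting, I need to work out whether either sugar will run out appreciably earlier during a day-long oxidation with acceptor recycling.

Start with what a chromatogram records, which is the sugar surviving at time t. For chain length i, that fraction is 1 − fi = exp(−ki X), where ki is its effective efficiency and X is available enzyme integrated over time.

Sugars in one vessel experience the same X. Taking logarithms and dividing removes it:

k3/k2 = ln(1 − f3)/ln(1 − f2).

Separate vessels need not share X, so even matching individual progress curves cannot establish this ratio. Plate-reader constants are also only apparent values, and they may underestimate the longer chain's advantage. That warning rests on a single enzyme, with no established mechanism.

The equation tells you what to measure. Incubate both sugars together, equimolar and in triplicate, with the real recycling system. Run single-sugar controls at the same enzyme loading per reducing end. Determine both sugars and acids by calibrated chromatography at several incomplete conversions, since the logarithms become useless near exhaustion. Verify each length's mass balance to exclude hydrolysis. Then present k3/k2 beside the plate-reader ratio, with uncertainties on both.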